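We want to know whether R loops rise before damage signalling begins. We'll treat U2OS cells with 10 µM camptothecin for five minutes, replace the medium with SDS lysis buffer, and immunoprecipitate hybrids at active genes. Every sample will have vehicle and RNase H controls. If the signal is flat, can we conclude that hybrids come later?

Most people would question antibody specificity, but your RNase H controls address that.

My concern is reading absence from material that has been through a stripping treatment, since loosely retained components leave without a trace. Adhesion peptides, for example, wash out of polyvinyl alcohol fibers that still look perfect.

Your DNA could similarly arrive without its induced hybrids. SDS denatures trapped topoisomerase I, making its temporary nicks permanent, and nearby hybrids probably unwind. Vehicle samples are largely spared, so an early rise could read as flat and scramble your order of events.

Before concluding anything, wash out the drug and give the enzyme about 15 minutes in warm medium to reseal, then lyse. Because your question concerns timing, also treat cells expressing tagged, catalytically inactive RNase H1, crosslink them at exactly five minutes and immunoprecipitate that protein (R-ChIP) to establish whether the gain preceded recovery.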